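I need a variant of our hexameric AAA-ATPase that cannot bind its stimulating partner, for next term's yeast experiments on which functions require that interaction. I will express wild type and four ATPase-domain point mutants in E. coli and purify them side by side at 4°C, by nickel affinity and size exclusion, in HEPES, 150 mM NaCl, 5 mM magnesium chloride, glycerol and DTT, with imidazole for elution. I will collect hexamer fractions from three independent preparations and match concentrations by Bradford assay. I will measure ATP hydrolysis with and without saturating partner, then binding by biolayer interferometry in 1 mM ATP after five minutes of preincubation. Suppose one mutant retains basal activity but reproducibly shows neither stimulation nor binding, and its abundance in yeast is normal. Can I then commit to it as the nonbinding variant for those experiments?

Losing both stimulation and binding is more persuasive than losing either alone. An artifact of the sensor surface would not explain the failure in solution, and a modest Bradford error could not erase stimulation measured against the same preparation's basal rate. Three preparations make an accident unlikely. ATP depletion during preincubation is also a poor explanation, provided wild type binds, since the mutant consumes it at an ordinary rate.

All three preparations do share one history, however. From lysis through both columns, my protein has no added nucleotide, and what it carried from the cell can dissociate and be washed away. In AAA-ATPases, nucleotide sits between subunits and often stabilizes both the domains and their arrangement in the ring. Wild type might tolerate hours without it while an ATPase-domain mutant settles into a distorted ring, or partly comes apart after I collect it. Purifying them side by side would not protect me from that difference.

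Do my other observations exclude this? Hexameric elution and basal activity argue well against gross unfolding, but a ring can have the right size and turn over ATP without presenting its partner's binding surface properly. Five minutes in ATP would repair a rapidly reversible change, though not necessarily a slow one. Normal abundance in yeast tells me that the protein persists there, which is also what I would expect if it only needs nucleotide to stay in shape.

In that case, both assays would fail for the same reason, while in yeast, continuously supplied with millimolar ATP, the mutant would bind its partner. I would see functions preserved and wrongly conclude that they do not need the interaction. A true binding defect still seems more likely to me, but this error could cost a term without ever revealing itself.

I will not commit yet. I will repurify this mutant and wild type with magnesium and ATP present from lysis onward and repeat both assays. If only wild type binds and responds, I will take the mutant forward.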